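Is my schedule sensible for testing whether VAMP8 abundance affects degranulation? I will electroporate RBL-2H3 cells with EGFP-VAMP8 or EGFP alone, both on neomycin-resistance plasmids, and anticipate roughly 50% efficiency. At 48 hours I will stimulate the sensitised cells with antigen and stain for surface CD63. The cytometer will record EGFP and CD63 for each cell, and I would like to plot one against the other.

Yes, your schedule suits the question. Partial transfection can hide an effect when the readout is one pooled value per well, as with β-hexosaminidase in a supernatant. That is when a day of G418 is worth adding. Your cytometer pairs each cell's response with its own expression, so you can separate nonexpressing cells during analysis.

Prepare stimulated and unstimulated samples for both plasmids, along with mock-electroporated cells and single-colour controls. Gate on live singlets, and use the mock sample to place the EGFP boundary. Divide positive cells into several brightness bins, keeping the boundaries fixed within each run.

For each bin, calculate the antigen-induced rise in median CD63 signal. Compare the trend for EGFP-VAMP8 with the trend for EGFP alone, which helps reveal changes associated with heavy plasmid uptake. The EGFP-negative cells provide a further reference within each tube. Repeat on separate days, and count each electroporation as one replicate.

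Leave G418 out, and go ahead with gating at 48 hours.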